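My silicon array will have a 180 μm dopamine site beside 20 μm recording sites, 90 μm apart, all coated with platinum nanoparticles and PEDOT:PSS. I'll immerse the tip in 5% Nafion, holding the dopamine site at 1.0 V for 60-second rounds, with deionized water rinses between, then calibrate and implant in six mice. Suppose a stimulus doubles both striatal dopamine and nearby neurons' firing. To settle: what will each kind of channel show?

If this experiment failed despite a good dopamine calibration, the unchecked step would be the immersion, which also exposes the recording sites to Nafion. To hide spikes, the residue would have to raise impedance enough for noise or attenuation to swamp signals of roughly 100 μV. That is unlikely. The applied potential favours deposition on the dopamine site, rinsing limits carryover elsewhere, and hydrated Nafion conducts small cations. Platinum nanoparticles and PEDOT:PSS also give a low starting impedance, so even a severalfold rise should be tolerable. Comparing 1 kHz impedance before and after coating would confirm this.

Crosstalk over 90 μm would also escape calibration. However, dopamine oxidation at a fixed potential produces a small, slow current, whereas spikes are millisecond voltage events, so filtering separates them well.

Each kind of channel should therefore report its own signal. The dopamine site should show increased oxidation current, with the dopamine-dependent component roughly doubling within the calibrated linear range. Total current will rise by less because it includes background. The 20 μm sites should show spikes at about twice the baseline rate, with broadly unchanged amplitudes and waveforms.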